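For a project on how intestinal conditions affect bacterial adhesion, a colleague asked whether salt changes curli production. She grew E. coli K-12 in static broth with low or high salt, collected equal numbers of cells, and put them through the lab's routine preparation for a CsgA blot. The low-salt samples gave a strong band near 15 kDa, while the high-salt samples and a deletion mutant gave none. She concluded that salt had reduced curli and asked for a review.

Most people would treat once with formic acid and read the monomer band, as she did, and that is appropriate here. That reading becomes unsafe with gut tissue, where curli can stay in the well after one treatment. Such samples call for three cycles of 90% formic acid, freezing and lyophilization, with the wells blotted too. Her cells came from broth, however, and cultured bacteria usually need only one cycle. She has no reason to add more. Her conclusion stands: high salt lowered curli below detection in these cultures.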